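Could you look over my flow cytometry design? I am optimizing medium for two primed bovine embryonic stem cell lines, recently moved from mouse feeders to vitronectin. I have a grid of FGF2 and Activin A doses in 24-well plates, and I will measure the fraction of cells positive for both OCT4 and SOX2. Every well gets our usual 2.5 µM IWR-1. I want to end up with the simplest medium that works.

Make IWR-1 a variable, because your grid cannot reveal whether a constant ingredient is dispensable. It is necessary on feeders, probably because they supply WNT. In your new conditions, expect both markers to last at least four passages without it.

1. Hold FGF2 and Activin A at 20 ng/mL each.
2. In both lines, cross 0 or 2.5 µM IWR-1 with 0 or 3 µM CHIR99021, a WNT agonist.
3. Include IWR-1 withdrawal on feeders as a positive control, gating out the mouse cells.
4. Count cells at each split, and run the cytometry after four to five passages.

On vitronectin, the double-positive fraction should collapse only with CHIR99021 alone. Rescue by IWR-1 shows that the inhibitor works, while healthy untreated wells suggest it ordinarily has little to block.

Not every lab sees this, so let your own untreated wells decide. If they decline, retain IWR-1 and investigate feeder carryover or the cells' own WNT. Otherwise, run your grid without it, and confirm long-term stability, karyotype and differentiation capacity before finalizing the medium.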